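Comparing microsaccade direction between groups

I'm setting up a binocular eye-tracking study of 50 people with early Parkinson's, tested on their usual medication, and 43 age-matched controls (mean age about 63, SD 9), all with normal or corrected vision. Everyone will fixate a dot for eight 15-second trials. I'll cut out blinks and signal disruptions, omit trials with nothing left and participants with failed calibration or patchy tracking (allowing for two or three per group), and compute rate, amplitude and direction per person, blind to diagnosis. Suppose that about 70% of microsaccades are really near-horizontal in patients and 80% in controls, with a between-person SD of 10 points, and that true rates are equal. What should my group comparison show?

Your comparison should show a clearly lower share of near-horizontal microsaccades in patients, about 70% against 80%, with similar rates in the two groups.

After exclusions you will have about 47 patients and 40 controls. With a between-person SD of 10 points, the standard error of the difference is 10 × √(1/47 + 1/40), or about 2.2 points. A 10-point difference is therefore around 4.6 standard errors, with a typical 95% confidence interval of roughly 6 to 14 points. Each person supplies up to two minutes of fixation, giving roughly 100–200 microsaccades at ordinary rates. Counting noise adds about 3–4 points of uncertainty per person, which raises the overall SD only to about 10.6. Power remains around 99% at a two-sided 5% level.

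Could uneven exclusions upset the matching enough to distort this? They would have to remove many people, or very unusual ones, and you expect to lose only two or three per group. Even if three excluded patients were all 18 years older than average, the patient mean would move by only about a year. Sex proportions could shift by just a few percentage points. More directly, losing three people who all lay two SDs to one side on the direction measure would move their group's mean by about 1.3–1.5 points. Even opposite extreme losses in both groups would leave most of the 10-point gap. Dropping empty trials costs a little precision, but each person still contributes one value. These exclusions will not change the conclusion.

Compare the per-person horizontal percentages with Welch's t-test and report the difference with its confidence interval. Calculate rates per second of usable recording. That comparison should be non-significant about 95% of the time, while the direction difference should be detected in nearly every run of the study.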